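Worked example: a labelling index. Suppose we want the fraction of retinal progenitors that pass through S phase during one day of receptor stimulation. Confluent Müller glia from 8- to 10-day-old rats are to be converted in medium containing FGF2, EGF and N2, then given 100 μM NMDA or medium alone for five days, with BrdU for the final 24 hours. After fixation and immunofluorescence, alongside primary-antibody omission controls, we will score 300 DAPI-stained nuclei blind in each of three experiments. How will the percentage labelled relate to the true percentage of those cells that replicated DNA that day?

The antibody responds to BrdU incorporated into DNA and exposed by denaturation, so the first question is whether anything besides replication could make a nucleus positive. NMDA might conceivably damage cells and provoke repair synthesis. However, repair replaces short patches, whereas even a brief part of S phase copies many millions of bases. Repair would have to rise by orders of magnitude to resemble replicative labelling, which is unlikely in glia-derived cells that are relatively resistant to excitotoxicity. If no cells replicated, the nuclei would be essentially negative, with at most faint cytoplasmic signal from mitochondrial DNA. The omission controls would reveal autofluorescence or secondary-antibody binding.

Signal could instead be hidden if too little BrdU were incorporated or the antibody could not reach it. FGF2, EGF and N2 supply no competing thymidine, and a 24-hour exposure gives most replicating cells hours of incorporation. With routine denaturation that preserves DAPI staining, and individually resolved nuclei, the main misses should be the few cells that left S phase just after BrdU addition or entered it just before fixation.

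Division during labelling matters for the denominator, because one labelled cell yields two labelled daughters. If 20 of 100 starting cells replicated and all divided, the score would be 40 of 120, or 33%. That would overstate the fraction of starting cells that entered S phase, but it correctly describes the scored nuclei, since all 40 contain DNA made that day.

The percentage labelled should therefore closely match the true percentage of scored cells whose DNA was replicated during the final 24 hours, in both the NMDA and control cultures. Any undercount should be small beside the counting uncertainty, which is roughly three percentage points as a standard error for 300 nuclei. The index can be reported as planned, as a fraction of the cells present at fixation.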